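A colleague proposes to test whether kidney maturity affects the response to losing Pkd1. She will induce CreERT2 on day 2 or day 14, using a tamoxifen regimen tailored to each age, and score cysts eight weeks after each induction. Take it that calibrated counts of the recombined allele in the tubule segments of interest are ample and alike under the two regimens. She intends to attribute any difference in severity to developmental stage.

The question for any such comparison is whether the later group simply has less knockout. That happens with a fixed single injection to the dam, for which measured kidney deletion is about a quarter of floxed Pkd1 alleles on days 1–2 and near 1% by days 8–10. Those values derive from copy ratios, which can be pulled toward zero deletion by retained excised circles. A reviewer would ordinarily ask for early induction, or for calibrated junction measurements at each age with sensitivity to 1% or less in the older group.

Her design already meets that request. Counting the recombined allele measures the junction directly, and deletion is adequate and matched in the cells that matter. Both groups also have eight weeks to form cysts.

She should keep both regimens unchanged, draw each group from several litters, and include age-matched controls. She should then score cystic area on coded sections and allow for litter in the comparison. I recommend proceeding, and reading a difference in severity as an effect of stage.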